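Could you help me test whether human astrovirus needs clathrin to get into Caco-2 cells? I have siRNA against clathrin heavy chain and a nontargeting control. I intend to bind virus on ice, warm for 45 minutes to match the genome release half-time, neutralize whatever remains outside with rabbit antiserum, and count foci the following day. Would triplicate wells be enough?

The timing matters more than extra replicates. For one human astrovirus at least, escape from antibody in Caco-2 cells trails genome release, reaching halfway at about one hour with one monoclonal and two with one serum. At 45 minutes, even your controls could have few foci.

1. Bind virus to control-transfected cells in the cold, wash, and warm for 0, 30, 60, 120, 180 or 240 minutes.
2. At each time, treat paired wells with antiserum or plain medium. Divide foci with antiserum by foci without.
3. If many survive at zero, strengthen or replace the antiserum, or fix accidental warming, and repeat.
4. Interpolate half-escape between warmed samples on either side. Add earlier times if 30 minutes is already past half, and later ones if the curve ends below half or still climbing.
5. Compare the siRNAs around that time, keeping the antiserum step identical.

Report escape times, and check any fold change with an antibody-free assay such as neutral red genome release. Use your first transfection for the control curve, and schedule the knockdown comparison from it.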